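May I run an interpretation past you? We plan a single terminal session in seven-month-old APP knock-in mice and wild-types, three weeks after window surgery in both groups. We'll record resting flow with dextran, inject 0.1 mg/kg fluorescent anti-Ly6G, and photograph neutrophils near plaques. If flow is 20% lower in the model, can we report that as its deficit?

The usual objection is acute surgical inflammation, but three weeks of recovery in both groups addresses that. I also looked at your use of a live-cell label in a functional experiment, since binding a target can change what it does. Even that little anti-Ly6G can raise flow in amyloid mice and not wild-types, probably by loosening adherent neutrophils, which leaves a partly rescued deficit. The literature is mixed, so people measuring flow after injection should check it against a baseline.

For that bias to arise, though, the antibody must arrive before the measurement. Yours comes afterwards, and the mice have no earlier session. Keep your protocol, and report the 20%, with its confidence interval, as the model's resting deficit.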